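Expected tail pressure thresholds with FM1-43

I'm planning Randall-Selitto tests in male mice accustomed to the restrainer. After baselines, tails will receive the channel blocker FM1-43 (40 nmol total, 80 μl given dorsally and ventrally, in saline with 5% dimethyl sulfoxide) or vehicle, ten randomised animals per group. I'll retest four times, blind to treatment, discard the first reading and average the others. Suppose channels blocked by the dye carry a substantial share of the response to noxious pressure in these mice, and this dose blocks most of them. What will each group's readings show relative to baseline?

If I block most of the channels carrying a substantial share of the pressure response, more force should be needed to trigger withdrawal. My first worry is the injection, since 80 µl is a lot for a mouse tail, and swelling or dimethyl sulfoxide could shift sensitivity. But both groups get the same volume and solvent. To hide the effect, these would have to push both groups to the cutoff or make the tails respond to almost any touch, which is unlikely with saline containing 5% solvent.

Suppose the vehicle group looked fine and I still got the wrong answer. What could it have missed? The dye is strongly coloured at 0.5 mM, so a stained tail could reveal the treatment. That might nudge my judgement of a borderline withdrawal, but with a steady force ramp and a clear endpoint, I doubt it would create or erase a substantial shift. Testing under red light would cheaply reduce the cue.

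I also wonder whether block needs the channels to open first, which would make the earliest squeeze understate the effect. That reading is discarded, though, and the dose is assumed to block most channels, so the remaining three should capture it.

I expect the FM1-43 group's thresholds to rise clearly above baseline, while the vehicle group stays near baseline or slightly below it from injection and repeated testing. Treated mice should still withdraw at higher pressures through unblocked channels and other transducers. I would compare change from baseline between groups, without expecting the percentage rise to equal the fraction of channels blocked.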